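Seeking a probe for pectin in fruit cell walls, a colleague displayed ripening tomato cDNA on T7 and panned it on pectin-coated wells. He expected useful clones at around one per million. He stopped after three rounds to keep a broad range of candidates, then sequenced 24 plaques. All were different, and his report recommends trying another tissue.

The recommendation is premature. Selection on carbohydrates may net just 10- to 15-fold per round, leaving his clone at 0.1–0.3%. Two dozen plaques would miss it more than nine times in ten. Reaching a 10% share takes log(0.11/10⁻⁶)/log(fold gain) rounds, or about five, and a clone a hundred times rarer needs six or seven. He should continue from his saved lysate, look for repeated inserts from round five, and allow eight. Because the assumed gain is uncertain, he should measure it with a known binder spiked into insertless phage.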